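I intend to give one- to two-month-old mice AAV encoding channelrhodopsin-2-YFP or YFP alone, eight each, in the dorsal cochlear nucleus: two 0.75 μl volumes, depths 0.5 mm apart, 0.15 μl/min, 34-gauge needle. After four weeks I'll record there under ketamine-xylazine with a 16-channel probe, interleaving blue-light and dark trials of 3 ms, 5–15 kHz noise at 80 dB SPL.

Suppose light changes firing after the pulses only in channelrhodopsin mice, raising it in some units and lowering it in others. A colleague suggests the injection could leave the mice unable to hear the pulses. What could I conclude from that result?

Viral injection methods were largely developed in forebrain structures, where there is room for the fluid and local damage leaves sensory input intact. The mouse dorsal cochlear nucleus is small and lies on the pathway you are testing, so 1.5 μl could injure some tissue and will probably spread beyond it.

For your colleague's concern to hold, though, that injury would have to abolish responses to 80 dB broadband pulses, which are well above threshold in young mice. A fine needle, slow infusion and four weeks' recovery make that unlikely. Your dark trials also test it directly, because short-latency firing locked to the pulses shows that sound reaches the recorded units. The YFP mice receive the same injection, and a fixed hearing loss cannot create a difference between interleaved light and dark trials.

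You could conclude that activating channelrhodopsin-expressing cells or fibres modulates firing in the nucleus in both directions, with the YFP group arguing against heating or light alone. In units that respond on dark trials, this is modulation of activity during sound responses, and the decreases probably reflect recruited inhibition. Check the YFP distribution before attributing the effect to a particular cell type or solely to local neurons.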